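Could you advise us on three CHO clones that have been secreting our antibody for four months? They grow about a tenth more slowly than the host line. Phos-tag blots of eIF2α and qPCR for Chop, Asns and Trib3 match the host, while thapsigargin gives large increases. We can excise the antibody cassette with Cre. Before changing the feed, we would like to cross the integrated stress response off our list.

Keep it on the list. Months of adaptation can leave a weak response invisible to blots and qPCR, however well they register thapsigargin. I would assay ATF4 translation in living cells.

Give the host and all three producers a construct in which ATF4's two upstream open reading frames control a red fluorescent protein, while a duplicate promoter drives GFP. Transduce fewer than half the cells and use matching sort gates.

This design rests on sparse evidence from human cells, so titrate for CHO. Begin with overnight 250 nM thapsigargin to verify induction, and 24 hours of 500 nM ISRIB versus vehicle to test reversal.

On each of four days, acquire at least 5,000 single cells per condition on the cytometer. Express median red/GFP relative to that day's vehicle-treated host, checking that GFP loss isn't driving it.

A repeatable elevation across producers that recedes with ISRIB and also with Cre excision, your equivalent of genetic rescue, supports activation. Then follow growth during a week or so of ISRIB, because an active response need not be what slows them.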